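You might think that a feeding rat which ignores the stiffest filament in a paw-testing set has no feeling in its chin. You'd be mistaken. Withdrawal there often takes more than the set's 15 grams, and stronger filaments bring out a clear flinch.

You might equally think that blood holds hardly any tumour cells when a directly labelled antibody lights up so few. Yet a stain that is adequate for cells with abundant marker misses most of those with little, and a brighter one finds many of them. Each test was scaled to a strong responder, and reports a weaker one as missing.

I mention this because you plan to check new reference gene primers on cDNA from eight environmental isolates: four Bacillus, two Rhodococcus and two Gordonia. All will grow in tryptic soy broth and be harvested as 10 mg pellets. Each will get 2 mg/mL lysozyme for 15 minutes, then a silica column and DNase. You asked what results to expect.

With one mild treatment across unlike organisms, graded susceptibility can come out as a tidy yes or no. Your Bacillus isolates are the paws and the bright cells, and should give RNA. The other four will probably give little or none, and you might blame good primers or decide that mycolic acids shut lysozyme out entirely. Here the fix resembles the stiffer filament more than the brighter stain, since extra PCR cycles can't amplify what never left the cells.

Both genera yield to lysozyme when there is enough of it, although why they need so much is unsettled. Put each of those four pellets in 100 µL at 40 mg/mL, with no detergent, for an hour at 37 °C. Stay with silica, and resist trying TRIzol or steel beads. You can then expect intact RNA almost every time.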